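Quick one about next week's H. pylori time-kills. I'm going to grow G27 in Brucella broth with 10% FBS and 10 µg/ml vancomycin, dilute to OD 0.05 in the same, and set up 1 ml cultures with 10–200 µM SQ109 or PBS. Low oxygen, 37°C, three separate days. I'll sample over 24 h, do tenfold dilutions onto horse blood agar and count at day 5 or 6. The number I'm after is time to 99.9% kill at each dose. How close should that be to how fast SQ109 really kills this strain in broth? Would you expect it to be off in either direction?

I'll start with the vancomycin. At 10 µg/ml it is about 7 µM, and H. pylori tolerates it because the outer membrane excludes such a large molecule. SQ109 is an amphiphile and might let some in. To shorten the kill time appreciably, though, vancomycin would have to enter while cells were still viable and then kill at a rate comparable to SQ109. It acts through cell wall synthesis, in an organism that doubles roughly every three to four hours and would probably stop growing under a lethal SQ109 dose. I expect little contribution at high doses. A modest one near the inhibitory threshold is possible, and a vancomycin-free comparison would show it.

Could the drug run out? OD 0.05 is roughly ten million cells per ml, so even 10 µM supplies several hundred million molecules per cell, against a few tens of millions of membrane lipids. Bacterial uptake shouldn't exhaust it. Serum will bind some, but that is part of its real activity in this broth.

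Then I consider whether killing continues on the plate. A three-log drop leaves roughly 10,000 CFU/ml, which gives about 100 colonies from 100 µl of the first tenfold dilution. At the highest dose, that aliquot carries 2 nmol of SQ109 into about 25 ml of agar, or roughly 0.08 µM after diffusion. That is far below the concentrations being tested, and five or six days gives survivors reasonable time to appear.

I'd expect your times to be close to the true times for loss of colony-forming ability in this medium, with no substantial bias either way. Resolution will mainly depend on sampling, since the first sample past 99.9% is an upper bound, so sample closely early on and report the bracketing interval. Low doses that never reach the threshold should be reported as longer than 24 hours.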